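Give cells importazole, a blocker of nuclear import, and you might blame all the loss of a plasmid-encoded protein from their nuclei on failed transport. You could be overstating the defect. The protein can dwindle throughout the cell, possibly because plasmid expression itself needs import. A treatment, you see, can change the supply of whatever we use to watch its effects.

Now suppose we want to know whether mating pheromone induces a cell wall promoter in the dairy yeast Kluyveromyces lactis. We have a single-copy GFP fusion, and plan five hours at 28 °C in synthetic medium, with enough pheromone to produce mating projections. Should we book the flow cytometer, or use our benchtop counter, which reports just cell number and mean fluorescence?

Again we are treating the very cells that manufacture our signal, and any general change in their output will be credited to the process under study. Pheromone corresponds to importazole, and GFP to the plasmid's protein.

The analogy can't give us the direction. For that, you need to know that pheromone raises reporter per cell about three- to fourfold in sensitized Saccharomyces cerevisiae, whatever the promoter. This boost grows with dose, requires the transcription factor Ste12, and persists when FAR1 deletion prevents arrest. In our yeast it is only a suspicion, but it could make an indifferent promoter look induced.

So book the cytometer, which also records side scatter, a proxy for size and shape. Treat a reporter-free strain and two constitutive GFP strains alongside yours. Subtract treatment-matched autofluorescence, divide by linear side scatter, and check that the constitutive fold changes come near one. If your promoter still rises clearly above them, confirm the induction by measuring its mRNA.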